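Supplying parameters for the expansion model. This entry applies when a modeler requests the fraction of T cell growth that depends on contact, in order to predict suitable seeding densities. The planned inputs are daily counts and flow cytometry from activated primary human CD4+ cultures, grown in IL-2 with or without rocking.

Rocked cultures can show reduced CD25 and ICAM-1 despite IL-2, so their growth deficit may overstate contact's contribution.

1. Seed and feed each donor's cells equally in identical still and rocked plates, because format may affect the markers.
2. Stain both markers yourself, because laboratories' findings conflict.
3. Calculate log2(rocked / still) from intensity across all live cells, because percent positive can hide dimming.
4. If both are steady, supply the usual estimate. If either shifts, tell the modeler to enter it as a combined effect of contact, agitation and cell state.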